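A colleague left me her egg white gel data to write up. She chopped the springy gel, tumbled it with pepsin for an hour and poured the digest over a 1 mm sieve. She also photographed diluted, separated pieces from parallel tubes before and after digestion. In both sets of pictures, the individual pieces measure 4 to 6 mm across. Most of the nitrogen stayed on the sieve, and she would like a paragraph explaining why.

My first question is whether the pictures show the size that mattered at the sieve. They can fail when fragments are small enough to pass but stick together, as finely minced pH 3 whey gel can. Dilution then destroys the clumps responsible for retention, and undisturbed digest has to be photographed first.

Here, each separated piece is still at least four times the aperture after digestion. It would be retained alone or with neighbors, so there is no hidden size to look for. I will use her photographs as they are.

I will calculate each equivalent diameter as d = 2√(area/π) and report the area-weighted median, along with the share of area in pieces above 1 mm. Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.

My paragraph will say that the gel was retained because its fragments remained larger than the openings. The nitrogen that did pass is consistent with dissolved protein, peptides and fine debris leaving their surfaces.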